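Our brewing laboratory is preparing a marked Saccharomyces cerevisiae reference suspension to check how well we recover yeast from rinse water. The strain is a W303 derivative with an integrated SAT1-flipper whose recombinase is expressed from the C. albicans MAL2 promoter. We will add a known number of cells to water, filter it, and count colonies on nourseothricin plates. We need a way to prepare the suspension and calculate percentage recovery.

Start with what produces a colony: a cell must be recovered and must still be resistant. If you add N viable cells, a fraction f is resistant and a fraction r is recovered, the expected count is C = N × f × r. Percentage recovery is therefore 100 × C/(N × f).

The preparation must deliver both enough cells and a high f. Selective broth threatens the first, because this cassette supports only poor growth of S. cerevisiae in liquid nourseothricin. Unselected broth threatens the second, because leaky MAL2 expression can remove the marker even in glucose. Agar allows growth under selection, so raise the cells there.

Isolate colonies at 28–30 °C on YPD containing 10 or 75 µg/mL nourseothricin, confirming that the parent cannot grow. Patch one onto another such plate and suspend the growth a day or two later. Plate equal diluted volumes on selective and plain YPD. The plain count gives N after scaling for dilution and volume, and selective divided by plain gives f. Measure f for each batch, since retention cannot be assumed.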